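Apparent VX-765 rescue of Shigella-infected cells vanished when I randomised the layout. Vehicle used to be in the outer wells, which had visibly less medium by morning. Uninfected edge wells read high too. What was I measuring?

Most likely you were measuring evaporation. The outer wells lost water, which concentrates salts and any released marker such as LDH, and can also stress or kill cells. With vehicle on the edge, VX-765 looked protective simply by sitting further in. The high uninfected edge wells support that, so trust the randomised result.

For the next run, I'd do the following.

1. Fill the perimeter with sterile PBS, randomise across the inner wells and top up the incubator water tray.

2. Include uninfected, medium-only and full-lysis controls with matched DMSO. To separate concentration from real death, restore a few uninfected edge wells to their starting volume before sampling. Any remaining excess over the inner wells suggests cell damage.

3. Add an earlier reading, around one to three hours for macrophages or four to eight for epithelial cells, because an overnight endpoint can miss delayed death.

4. Confirm that the drug works, using 20 to 50 µM with an hour's pretreatment. It should suppress IL-1β release from LPS-primed macrophages given nigericin.

If active drug still gives no rescue, it doesn't prevent death under your conditions. That wouldn't exclude pyroptosis, since VX-765 often blocks IL-1β release better than lysis. Recheck any other results that used the old layout.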